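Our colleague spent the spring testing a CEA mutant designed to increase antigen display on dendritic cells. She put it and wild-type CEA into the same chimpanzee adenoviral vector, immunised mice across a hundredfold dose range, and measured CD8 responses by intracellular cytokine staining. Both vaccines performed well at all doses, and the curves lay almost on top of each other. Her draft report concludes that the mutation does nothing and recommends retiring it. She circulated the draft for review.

The experiment supports a tie in this vector in mice, but retiring the mutant would be premature. A potent adenovirus can make an ordinary antigen look as good as an improved one. Her titration does not rule this out, because lower doses transduce fewer cells while each may still produce more antigen than is needed. That mechanism is a hypothesis, and the evidence for masking is slim. The following work would show whether it matters for CEA.

The priority is a weaker format. She should pilot wild-type mRNA in lipid nanoparticles, starting with 1.5 µg intramuscularly as prime and boost, and settle on a dose whose response clears background but falls clearly short of the adenoviral one. If antibodies alone were of interest, 5 µg of protein in squalene emulsion would be an alternative.

She should then compare both antigens at that dose, budgeting about ten mice per group. The number can be refined with n ≈ 16(s/log10 F)², where s is the standard deviation of log10 responses and F is the fold gain worth finding. Multiple comparisons would require more. All responses should be measured against wild-type CEA, with a mutant-to-wild-type ratio and confidence interval reported separately for each platform.

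Since the design is aimed at dendritic cells, she should also transduce human monocyte-derived dendritic cells with both vectors, paired within about six donors. Mouse cells may not show the same effect. She should read surface antigen and viability at 48 hours, adding autologous T cell expansion if practical.

The mutant stays if it wins reproducibly in either sensitive comparison, is no worse in the intended vector, and still binds conformation-specific antibodies. It goes if those comparisons also exclude a worthwhile gain. Even a clear win would leave tumour protection and benefit in the final vector to be tested directly.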